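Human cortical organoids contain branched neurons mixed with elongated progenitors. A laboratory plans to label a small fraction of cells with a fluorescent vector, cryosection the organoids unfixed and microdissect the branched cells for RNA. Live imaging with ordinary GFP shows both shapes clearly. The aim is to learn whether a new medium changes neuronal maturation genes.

The live image exists because an intact membrane confines GFP. The image at capture is formed after freezing, thawing and drying, when that barrier has failed and soluble signal can disappear in seconds to minutes. Fixing a pilot sample would conceal this loss.

It follows that a label for branches should belong to the membrane itself. YFP fused directly to a multipass protein, as in eNpHR3.0-YFP or ChR2-YFP, stays put and remains visible after dehydration. A 2A or IRES design makes soluble YFP and defeats the purpose.

Express the fusion in around 10% of cells and section at 10–12 µm. After five minutes of drying, use 30-second baths of 75%, 95% and 100% ethanol, followed by 60 seconds of xylene. Choose branched cells at 40× and pool 100–300 somata.

This has not been established in organoids, so rehearse it on an unfixed spare, and consider whether the opsin could influence maturation. Were cell bodies enough, the first thing to try would be the current GFP with fresh embedding and sections held frozen until swift dehydration.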